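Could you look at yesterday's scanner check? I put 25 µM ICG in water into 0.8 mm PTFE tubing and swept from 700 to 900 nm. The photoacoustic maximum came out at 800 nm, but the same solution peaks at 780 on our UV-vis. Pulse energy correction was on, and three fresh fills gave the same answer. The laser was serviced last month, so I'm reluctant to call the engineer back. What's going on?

My best bet is the tubing. Aqueous ICG sticks to PTFE and appears to aggregate there, which can redshift its peak. A narrow tube has far more wall per volume than a cuvette, and energy correction cannot undo a change in the dye.

I'd check these in order:

1. Inspect the cross-section. Scan ICG, water, copper sulfate (about 100 mM) and nickel sulfate in identical tubes, with the absorbers' peak absorbances matched. An ICG ring beside filled sulfate discs indicates adsorption. Flush with water and rescan for retained dye.

2. Test the scanner. Segment whole tubes, walls included, and subtract background. At each wavelength, multiply by copper's UV-vis absorbance divided by its photoacoustic signal. If nickel then matches its UV-vis spectrum and ICG doesn't, you shouldn't need the engineer.

3. Rule out residue. Albumin, lipids and some detergents also shift ICG to around 800 nm. Repeat with new tubing and syringes, and run the recovered solution on the UV-vis, pooling fills if necessary.

4. If nickel is off too, check the laser, since servicing can disturb calibration. Using laser eyewear, pick up scattered light with a calibrated fiber spectrometer at 750, 800 and 850 nm. Check the energy correction with dilute India ink, which should give a smooth, gently falling curve. If it doesn't, measure pulse energy at the fiber output and redo the correction. Normal ink does not exclude a wavelength offset.

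For the repeat, let the laser warm up fully and use 2 to 5 nm steps in both directions, with a fresh fill each time. Disagreement between directions suggests bleaching or tuning backlash.

If it is adsorption, use the sulfates for scanner checks, and don't use this curve as a reference for free or circulating ICG. Another tube material or a serum-like medium may help, but confirm a filled cross-section and agreement with that solution's own UV-vis spectrum.

If the wavelength is off, send the engineer the spectra under last month's service, hold off on unmixing and oxygen saturation measurements, and flag any collected since the visit. Either way, don't simply subtract 20 nm, because neither shift is necessarily constant.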